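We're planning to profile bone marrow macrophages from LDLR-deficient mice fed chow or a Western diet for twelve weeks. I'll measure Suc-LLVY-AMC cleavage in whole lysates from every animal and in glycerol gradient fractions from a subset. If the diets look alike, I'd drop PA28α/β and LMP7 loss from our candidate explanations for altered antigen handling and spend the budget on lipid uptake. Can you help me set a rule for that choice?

Build the rule around immunoblots, because similar activity could make you discard either candidate wrongly. On macrophage gradients, cleavage scarcely responds to PA28 deletion, however well PA28 activates purified cores. LMP7 deletion lowers it there without a fall in core content, but the picture changes from lab to lab. Most relevant to you, whole macrophage lysates on an LDLR-deficient background can cleave normally without LMP7. Purified knockout cores can even be much more active, and the discrepancy is unexplained.

1. Quantify PA28 and LMP7 by blot in both diet groups.
2. Include cells lacking each protein and matched cells retaining both, ideally all LDLR-deficient, and verify them on the same blots.
3. Compare their cleavage at equal protein over independent cultures, testing lysates and gradients separately.
4. Screen by activity only where a knockout reliably stands apart, whether high or low, and confirm with antibodies.

Drop the loss of a protein from your candidates only if its blot signal holds up on the Western diet. If both do, move the budget.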